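A biochemist would naturally assume that if an enzyme pulls a protein complex apart, collecting that complex will reveal the damage. But the enzyme Akt binds so few of its target complexes that the untouched majority hides the effect. Collecting Akt with its passengers exposes it.

Students of behaviour face something similar. Attentive mice tend to change their choice after an error, but bouts of inattentive repetition can cancel or reverse that pattern overall. In both fields, the answer depends on separating the contributors before averaging.

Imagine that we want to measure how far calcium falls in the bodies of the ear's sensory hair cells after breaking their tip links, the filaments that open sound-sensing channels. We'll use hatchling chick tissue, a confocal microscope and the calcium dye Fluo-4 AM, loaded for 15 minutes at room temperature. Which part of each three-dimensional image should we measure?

Choosing a region means choosing what gets averaged, and every unresponsive pixel that glows will soften the result. The top of a hair cell contains brilliant specks that remain after the links break. They are probably dye shut inside small organelles, even with this gentle loading. They are the untouched complexes of this experiment, and could persuade us that calcium hardly changes.

Whereas a mouse's attention must be inferred statistically, these specks can be seen and avoided. Turn each cell side-on in the image, and trace its brightness from top to bottom. Then measure from halfway down to just inside the base, starting lower in all groups if specks reach that far. Distant as it is from the channels, this lower cytoplasm should dim to about half the brightness of untreated cells.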